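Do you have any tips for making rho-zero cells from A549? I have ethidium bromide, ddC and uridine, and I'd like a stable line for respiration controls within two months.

I'd use 50 ng/ml ethidium bromide, with a parallel flask in 10 µM ddC as insurance. Two months is feasible but tight.

- Grow in high-glucose DMEM with 10% FBS, 50 µg/ml uridine and 1 mM pyruvate. The cells will need both supplements permanently.
- Feed every two days and split gently, since they acidify the medium quickly.
- Follow mtDNA by qPCR weekly, raising ethidium to 100 ng/ml if depletion stalls.
- Once it is undetectable, often after four to six weeks, freeze stocks, start cloning and withdraw the drug for two to three weeks to check for rebound.

Confirm loss of antimycin-sensitive respiration and failure to grow without uridine. If the clones run late, freshly ddC-depleted cells make a serviceable respiration control.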